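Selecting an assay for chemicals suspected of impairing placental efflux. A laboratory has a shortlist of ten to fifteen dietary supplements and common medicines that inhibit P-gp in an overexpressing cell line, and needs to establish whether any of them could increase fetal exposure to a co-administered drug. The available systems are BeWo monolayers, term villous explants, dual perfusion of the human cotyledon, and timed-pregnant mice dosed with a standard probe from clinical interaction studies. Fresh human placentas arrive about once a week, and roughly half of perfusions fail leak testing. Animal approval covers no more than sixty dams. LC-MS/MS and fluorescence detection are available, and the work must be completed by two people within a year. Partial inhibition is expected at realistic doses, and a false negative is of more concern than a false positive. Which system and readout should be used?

Use cotyledon perfusion as the deciding assay, measuring maternal-to-fetal saquinavir clearance relative to antipyrine by LC-MS/MS. Run baseline, candidate and full inhibition (about 1 µM zosuquidar) for roughly an hour each, so each placenta is its own control. Establish the response window, time stability and tubing recovery first.

Expect only 20 to 25 successful runs, so test pools of three or four candidates at about ten times unbound clinical peaks, in three placentas each. Resolve positive pools at realistic concentrations, using probe accumulation in explants from the same placentas to prioritise members. Explants are also your fallback, although their negatives cannot clear a compound.

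BeWo cells express too little P-gp, and sixty dams spread across this list would probably miss partial inhibition. In mice, fetal digoxin barely responds even to complete P-gp loss, possibly because it bypasses the pump through gap junctions between their two syncytial layers. For any mouse follow-up, use bulky, lipophilic paclitaxel and measure steady-state unbound fetal-to-maternal plasma ratios.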